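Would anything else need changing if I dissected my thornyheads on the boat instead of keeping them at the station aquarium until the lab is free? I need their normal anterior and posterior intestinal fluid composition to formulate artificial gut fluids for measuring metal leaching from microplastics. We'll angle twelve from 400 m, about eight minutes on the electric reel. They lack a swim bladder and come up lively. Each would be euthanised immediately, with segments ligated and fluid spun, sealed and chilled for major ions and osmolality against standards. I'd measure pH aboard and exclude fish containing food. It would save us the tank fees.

Without a swim bladder, your thornyheads have no expanding gas to evert the stomach or squeeze the intestine, so the pressure change is not my main concern. Immediate euthanasia and ligation limit postmortem exchange and mixing between segments. Spinning removes carbonate solids, while sealing and measuring pH aboard limit the effects of carbon dioxide loss. Excluding fish with food does much of the job that fasting in the tank would have done.

That leaves the hook and reel. Besides bringing the fish up, they tow it mouth first at nearly a metre per second for eight minutes, struggling and possibly unable to close its jaws. It may swallow seawater or have it forced in, and stress can alter gut movement as well. Ordinarily, a marine fish drinks slowly and strips out much of the salt in the oesophagus. The intestine then absorbs more salt and water and secretes bicarbonate, leaving fluid near plasma osmolality and rich in magnesium and sulphate. Its volume is small, and seawater has roughly three times the osmolality, so even a little passing the pylorus could raise sodium and chloride and dilute bicarbonate. The anterior segment would be hit hardest, distorting the regional difference you want to reproduce.

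I can't say how much would get through in eight minutes, but a lively fish with an empty gut could still be affected. Your standards would only confirm that you had measured the altered fluid accurately. Gross contamination would show in osmolality, whereas a modest amount could pass for normal anterior fluid, and all twelve fish would share the same exposure. Since chloride, carbonate and pH govern metal complexation, that error would carry into every leaching assay.

The aquarium stay was also giving the fish time to clear that water and restore their gut chemistry. Captivity has its own effects, but I would accept those over sampling straight after the haul. Keep the tank stage, allowing several days unfed at their natural temperature and salinity, and dissect at the station.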